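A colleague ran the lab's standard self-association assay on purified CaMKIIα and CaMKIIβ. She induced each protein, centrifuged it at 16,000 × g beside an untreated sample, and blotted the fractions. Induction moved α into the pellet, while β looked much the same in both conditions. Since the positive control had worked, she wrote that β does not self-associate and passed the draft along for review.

The conclusion is premature. Pelleting α does not prove that this spin captures β clusters, which are probably smaller or less dense and mostly escape it. Repeat the experiment with stock pre-cleared for 45 min at 100,000 × g, and above all, raise the assay spin to 100,000 × g for 30 min. Keep both spins at 4 °C. Determine the proportion of total kinase pelleted with and without induction. Untreated samples will account for the extra background, and β should rise above it, though less strongly than α.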